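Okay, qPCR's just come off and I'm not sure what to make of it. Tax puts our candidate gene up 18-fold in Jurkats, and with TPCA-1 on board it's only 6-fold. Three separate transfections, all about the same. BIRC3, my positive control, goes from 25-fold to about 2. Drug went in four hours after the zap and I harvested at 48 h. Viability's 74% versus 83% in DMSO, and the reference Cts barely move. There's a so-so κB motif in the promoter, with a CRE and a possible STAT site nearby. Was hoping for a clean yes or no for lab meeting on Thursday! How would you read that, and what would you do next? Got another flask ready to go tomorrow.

For Thursday, I'd say induction is reproducibly reduced about two-thirds by TPCA-1, consistent with partial NF-κB dependence, less Tax protein, or both. Blocking NF-κB can destabilize Tax in T cells, though not in every setting, so check yours. BIRC3 is nearly abolished, so the remaining sixfold suggests another input, plausibly the CRE. That viability difference is unlikely to explain the drop. However, TPCA-1 also inhibits JAK/STAT signaling, so the STAT site remains a candidate.

Tomorrow, transfect empty vector, wild-type Tax, Tax plus IκBα super-repressor and, if available, M22 (NF-κB-defective) and M47 (CREB-defective). Split the wild-type cells into DMSO, TPCA-1 and 1 µM ruxolitinib. Harvest at 24 hours to limit secondary effects, keep BIRC3, and blot every sample for Tax, which can also fall with the super-repressor or M22. If it does, titrate wild-type plasmid down in uninhibited cells, keeping total DNA constant, and compare induction at matched Tax protein.

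Suppression by the super-repressor but not ruxolitinib would support NF-κB if Tax levels match. Showing direct action will take κB site mutation or p65 ChIP later.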